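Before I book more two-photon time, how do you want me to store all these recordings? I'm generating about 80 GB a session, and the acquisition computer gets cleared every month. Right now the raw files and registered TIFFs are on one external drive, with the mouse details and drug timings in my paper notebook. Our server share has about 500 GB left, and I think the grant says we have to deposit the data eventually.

Put the master copy on backed-up institutional storage, with a second copy somewhere separate. The share only holds six more sessions, and anything already cleared from the rig now exists on one drive, so duplicate that drive this week. Once that's done, go ahead and book.

1. Ask IT for more space and confirm that it's backed up. Two sessions a week is about 8 TB of raw data a year, so request around 10 TB. Meanwhile, two 12 to 16 TB drives kept in different places will do. If server space is expensive, university archive or cloud cold storage suits finished experiments, though retrieval can be slow or cost extra.
2. Copy each session off the rig that day, and verify it with checksums, using something like rclone, before the original is cleared.
3. Keep raw files read-only in their original format, which preserves the microscope metadata. Use only lossless compression.
4. Organize folders by project, mouse and session, with raw and processed data separate. Names like 2025-03-14_M012_slice2_run1 sort well and keep genotype hidden.
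5. Treat registered TIFFs as temporary, since they roughly double your storage. Keep the registration shifts, settings, code, ROIs and traces, and confirm that you can regenerate a movie before deleting any.
6. Scan your notebook pages and start a spreadsheet on the server with one row per recording. Include filename, mouse ID, sex, age, virus, injection date, region, frame rate, pixel size, laser power, drug, concentration, and on and off frames. Keep the genotype key separately if you're blinded. Fill it in at the rig, because a movie without drug timings is nearly useless.

Check the grant's data management plan for the repository and deadline, which is often publication or the end of the award. DANDI is a good free fit for calcium imaging and uses NWB format. Try converting one session with NeuroConv now, so you discover missing metadata while you still remember it.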